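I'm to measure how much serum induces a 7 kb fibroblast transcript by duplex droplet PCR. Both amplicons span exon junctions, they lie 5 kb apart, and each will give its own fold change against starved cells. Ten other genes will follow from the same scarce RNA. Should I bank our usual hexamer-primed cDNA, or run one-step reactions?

Genomic DNA is the obvious worry, but junction-spanning assays won't read the unspliced gene.

What gives me pause is viewing distant parts of one molecule through copies. Piecemeal copying separates regions that began together. Hexamers may well do that here, sending my two targets into different droplets, so that whole RNA looks broken. If I were reporting integrity, I'd validate either workflow on RNA of known integrity, since both can undercount and labs' results are mixed.

But that error enters only when I score which targets share a droplet. My fold changes use each amplicon's total, and a target counts the same with or without its partner. I'll make the hexamer cDNA as usual, run the duplex, and freeze the rest for the other genes.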